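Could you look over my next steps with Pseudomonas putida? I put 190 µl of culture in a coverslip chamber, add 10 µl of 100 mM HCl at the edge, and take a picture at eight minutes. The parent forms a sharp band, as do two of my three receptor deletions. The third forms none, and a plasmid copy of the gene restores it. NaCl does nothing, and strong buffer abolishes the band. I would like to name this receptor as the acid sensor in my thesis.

Film the first seconds of escape from a tiny, steady acid source, using single and combined deletions, before you name a sensor. Your addition gives 100 × 10 / 200 = 5 mM HCl, which may acidify the entire chamber. A strain that behaves poorly in that background could lose its band and still flee a gradient perfectly well. Your plasmid, salt and buffer results would look the same either way.

1. Titrate fresh and spent medium, and read the pH at 5 mM acid.
2. Fill a microinjection needle with 25–100 mM HCl and deliver about 0.4 picoliters per minute into 270 µl of cells, leaving bulk pH unchanged. Set the pressure so that flow does not displace them.
3. Record at 30 frames per second from five seconds before insertion to 10–30 seconds after. Look for the parent to clear in roughly ten seconds while a motile, nonchemotactic control stays evenly spread.
4. Subtract background, project 0.2-second blocks, and count elongated tracks. Plot 100 × count / mean preinsertion count. With at least three movies per strain, test the strain-by-time interaction by repeated-measures ANOVA.
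5. Run the singles, doubles and triple. Your two apparently normal mutants could lack receptors that cover for each other. Faster escape would suggest that the missing receptor modulates the response.
6. Add to the acid a known attractant absent from your medium. Cells that sense acid should collect outside a clear zone, while specifically acid-blind cells should reach the tip.
7. Dilute the acid to compare thresholds for clearing a 60 µm radius, remembering that cells meet less than the needle concentration. Confirm with other acids and concentrated buffers above and below the medium's pH, since attraction to base may need different receptors.

For now, write that the gene is required for banding after bulk acid addition and that its role in gradient sensing is unresolved. Even losing immediate escape would not prove that the receptor detects protons directly.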